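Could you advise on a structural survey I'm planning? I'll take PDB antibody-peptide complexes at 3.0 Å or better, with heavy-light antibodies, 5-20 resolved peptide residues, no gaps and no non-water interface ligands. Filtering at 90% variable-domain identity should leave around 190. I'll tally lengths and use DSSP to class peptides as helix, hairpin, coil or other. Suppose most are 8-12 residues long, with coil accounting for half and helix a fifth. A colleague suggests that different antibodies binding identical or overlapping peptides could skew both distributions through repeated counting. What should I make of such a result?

Your colleague is right that filtering antibodies leaves repeated epitopes, such as popular HIV and malaria peptides. However, different antibodies are separate solutions to binding, and can order different stretches of one peptide in different conformations. The numbers also limit the damage. Removing 30 repeats, all coil, would lower coil from 50% to about 41%, still well above helix at 24%. Removing 15 helical repeats would lower helix to about 13%. Real repeats will be spread across classes and lengths, so they are unlikely to overturn the pattern.

DSSP was developed for folded proteins and relies on backbone hydrogen bonds, so very short helices or strands paired only with the antibody may be classed as coil. That should affect borderline cases, whereas reversing the ranking would require about 30 coils to be helices.

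I would take the result as a sound description of solved complexes: antibodies typically order about 8–12 peptide residues, most often as coil, with a substantial helical minority. Call these resolved lengths, since the full peptides may be longer, and report a tally weighted by epitope cluster alongside. I would expect it to shift the percentages modestly and leave the conclusion intact.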